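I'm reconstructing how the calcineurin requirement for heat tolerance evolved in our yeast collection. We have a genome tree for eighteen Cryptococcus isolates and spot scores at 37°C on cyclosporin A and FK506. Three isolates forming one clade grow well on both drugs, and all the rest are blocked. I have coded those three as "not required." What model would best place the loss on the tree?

Recode those three as unknown before fitting anything, because there may be no loss to place. So far you have mapped drug tolerance. An inherited difference in drug handling could weaken both compounds throughout a clade, even though they bind different proteins and work elsewhere on the tree.

I would knock out the catalytic subunit in all three and in sensitive relatives, with two independent mutants apiece and ideally a native-locus complement. One clade member cannot stand in for the others. My expectation is that the knockouts will be sicker at 37°C than your drug plates suggest, although precedent is too thin to say by how much.

Score untreated knockouts against their parents in fivefold dilutions, using 24°C to account for general growth defects. Then collect shaken liquid curves in triplicate at both temperatures for up to 96 hours. This matters because a clade's apparent independence on solid medium may disappear in broth.

Reconstruct drug tolerance, agar dependence and liquid dependence as separate traits. Infer a lost requirement only if the knockouts grow well in both formats.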